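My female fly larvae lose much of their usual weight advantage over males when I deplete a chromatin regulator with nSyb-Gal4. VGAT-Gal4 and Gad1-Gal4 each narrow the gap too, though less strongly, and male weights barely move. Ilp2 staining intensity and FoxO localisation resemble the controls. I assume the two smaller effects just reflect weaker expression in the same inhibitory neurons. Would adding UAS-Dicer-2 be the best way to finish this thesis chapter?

Stronger RNAi would not tell you whether the same neurons are involved. The familiar versions of those drivers have distinct larval patterns, each containing GABA-negative cells. In particular, VGAT-Gal4 reaches the growth-regulating insulin-producing cells (IPCs), and Gad1-Gal4 does not. You may be seeing separate contributions, even with normal Ilp2 and FoxO, because IPC effects on size do not seem always to involve insulin.

Spend your time building larvae carrying VGAT-Gal4, the hairpin, Ilp2-LexA and LexAop-Gal80. Weigh each sex alongside unprotected knockdowns and the corresponding controls. If female mass recovers fully, IPCs are implicated. Partial recovery suggests additional cells, while none argues for another site. Check that the regulator reappears in IPCs, as this combination needs validation and patchy protection also produces partial recovery.

Meanwhile, map both drivers against GABA and Ilp2 when the sexes begin to diverge. Compare knockdown using Ilp2-Gal4, Gad1-Gal4 and both together. If the pair exceeds either alone and approaches nSyb-Gal4, that supports additive roles.

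In the chapter, refer to "Gad1-Gal4-expressing cells" unless a GABA-validated intersection narrows the requirement further.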